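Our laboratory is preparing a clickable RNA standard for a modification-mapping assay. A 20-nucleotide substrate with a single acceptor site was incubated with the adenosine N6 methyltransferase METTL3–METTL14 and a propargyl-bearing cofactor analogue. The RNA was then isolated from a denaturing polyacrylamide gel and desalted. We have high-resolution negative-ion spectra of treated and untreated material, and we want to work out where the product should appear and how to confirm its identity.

The usual approach adds the mass of the transferred group to that of the RNA. Its flaw is the assumption that the adduct survives the workup unchanged. That fails for propargyl on adenosine N3, which makes C2 electrophilic. Water opens the ring to a formamide at +56 Da, and deformylation follows, so a crude product at +38 Da comes off a denaturing gel at +28 Da.

This enzyme, however, modifies N6, the amino group outside the ring. Substitution there does not activate C2 in that way, and N6-propargyladenosine is stable through gel purification. Simple addition therefore holds, and the calculation follows from how the ions arise.

1. Begin with the transfer. Replacing one hydrogen with propargyl adds a net three carbons and two hydrogens. The monoisotopic gain is 36.000 + 2.016, or 38.02 Da.
2. Carry that through purification. The workup leaves this adduct unchanged, so a substrate of neutral mass M yields a product of mass M + 38.02.
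3. Account for ionisation. Negative-mode electrospray removes z protons, giving the product at m/z = (M + 38.02 − 1.0073z)/z. It lies 38.02/z above the substrate ion of the same charge, which is 7.60 units at five charges.
4. Reverse the calculation for the measured peaks. Each neutral mass equals z × (m/z + 1.0073). Check that several charge states agree, and use the same mass convention for both samples.
5. Subtract the untreated mass from the treated mass. A difference of 38.02 Da, within instrument tolerance, indicates one propargyl group. Any signal remaining at M is unreacted substrate.
6. Confirm the handle in the ordinary way, with a small copper-catalysed click to biotin azide followed by a gel. Only the treated RNA should give a shifted band.

If the mass and the shift agree, accept the product as the singly propargylated RNA.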